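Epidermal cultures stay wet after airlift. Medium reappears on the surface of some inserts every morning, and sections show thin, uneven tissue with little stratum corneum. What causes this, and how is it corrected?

The likeliest cause is an incomplete keratinocyte sheet at airlift. Medium seeps through the gaps, and the wet surface then cornifies poorly. Check the medium level first, though, because that takes seconds.

1. The sheet was not confluent. Seed about 300,000 to 500,000 cells per cm², let them settle on a level surface, and keep them submerged for two to three days. Stain a spare insert with crystal violet to confirm coverage before lifting.

2. The medium is too high. It should just reach the underside of the membrane, without trapped bubbles, since a higher level pushes liquid through. Use deep-well plates if you need more volume.

3. The cells are exhausted. Use primary cells at passage two or three, harvested at 70 to 80% confluence. HaCaT cells rarely make a proper stratum corneum.

4. Differentiation is poorly supported. Raise calcium to about 1.5 mM a day before lifting, include 50 µg/mL fresh vitamin C, and feed at least every two days.

5. The support is leaking. Pipette tips can puncture membranes, and collagen gels can shrink from the wall. Discard punctured inserts, and use fewer fibroblasts if gels contract.

To tell these apart, lower the medium, remove the surface liquid from the edge and look again the next morning. If the inserts stay dry, the level was responsible. Persistent wet patches suggest gaps or damage, while uniformly thin tissue across the batch points to the cells or medium.

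Some seepage is normal for the first two or three days, but cultures still wet after a week seldom recover. In that case, restart with a fresh, mycoplasma-negative vial on 0.4 µm inserts, compare two seeding densities, and allow 12 to 14 days at the interface.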